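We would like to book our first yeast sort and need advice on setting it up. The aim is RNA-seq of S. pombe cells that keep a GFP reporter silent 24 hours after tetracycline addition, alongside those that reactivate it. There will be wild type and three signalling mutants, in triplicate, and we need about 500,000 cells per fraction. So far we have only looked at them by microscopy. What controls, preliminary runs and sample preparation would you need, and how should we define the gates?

Start with an analyser run of all four strains at 0 and 24 hours, then one pilot sort through to RNA. Bring no-GFP, untreated silenced and fully expressing controls.

Before booking, check that each mutant's whole distribution matches wild type at zero. Glucose signalling mutants such as git3Δ can be poorly silenced before tetracycline. If yours are, late silent cells can't be called a memory population, even after normalising. Report a silencing defect, or try presorting any distinct silent population before release.

Grow to early log phase, sonicate briefly, filter, and bring about 10 million cells/ml in cold PBS. Collect cold, pellet and freeze immediately. Keep unsorted and mock-sorted samples to reveal handling effects.

Gate on scatter, singlets and viability dye exclusion, then plot GFP against forward scatter, since mutants may differ in size. Set silent from the no-GFP control and reactivated from the expressing control, leaving a gap, and reanalyse for purity.

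The rarest fraction sets the booking: at 5% and 5,000 events/second, allow 45 minutes per culture. Sort one replicate of every strain per day, staggering tetracycline additions.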